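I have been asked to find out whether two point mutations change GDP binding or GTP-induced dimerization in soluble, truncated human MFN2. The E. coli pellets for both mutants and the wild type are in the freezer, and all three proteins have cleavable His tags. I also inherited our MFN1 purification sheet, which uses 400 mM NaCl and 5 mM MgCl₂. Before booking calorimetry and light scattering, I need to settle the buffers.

If I rushed ahead with that sheet, I would underestimate binding stoichiometry and miss most GTP-induced assembly. MFN2 releases GDP slowly and stays paired after hydrolysis, so it would emerge mostly dimeric and carrying bacterial nucleotide.

Above all, I must omit magnesium and raise the salt from lysis onward. Their separate contributions are unknown, so I will change both. Until gel filtration, I will work at 4 °C and pH 7.5 with 2.5 mM β-mercaptoethanol.

I will lyse in 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I. The Ni-NTA wash gets 20 mM HEPES, 1 M NaCl and 30 mM imidazole, raised to 300 mM for elution. After overnight cleavage while dialyzing against 20 mM HEPES and 800 mM NaCl, I will remove the protease and repeat Ni-NTA. Magnesium first enters at gel filtration, in 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂, with 1 mM DTT except for calorimetry.

Each preparation must measure roughly 50 kDa by light scattering. Because monomers can hold GDP, I will also check denatured aliquots by HPLC.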